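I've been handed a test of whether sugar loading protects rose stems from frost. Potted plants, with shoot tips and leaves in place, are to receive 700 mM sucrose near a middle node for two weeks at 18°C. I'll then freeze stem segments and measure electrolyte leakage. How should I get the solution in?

Whatever I build must keep a very rich solution liquid all the way to the tissue. Drawn out along something porous, such a solution can shed water and solidify partway.

My first instinct, a cotton wick through the stem, invites exactly that. Stems that received little sucrose might freeze like the controls, and I'd wrongly decide that loading gives no protection. Covering the cotton isn't a dependable answer, since with roses sugar crystallizes on it anyway at 300 mM or more, probably by evaporation.

I'll hold to 700 mM and bring the plant to the liquid. That means cutting the node's leaf back to its lowest two leaflets and instantly submerging the cut rachis in a supported 1.5 mL tube. I'll replenish it as it empties and follow uptake by weight against an evaporation blank. At one week, I'll take off 0.5 cm more and put the fresh end straight back.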